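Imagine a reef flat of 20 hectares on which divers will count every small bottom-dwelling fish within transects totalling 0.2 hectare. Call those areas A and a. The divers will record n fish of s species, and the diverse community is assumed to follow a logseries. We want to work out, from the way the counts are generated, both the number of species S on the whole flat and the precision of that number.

Expected richness in area a is α ln(1 + a/ω), with ω = aα/n. Solving s = α ln(1 + n/α) therefore yields S = α ln(1 + A/ω).

Each species is detected with probability ln(1 + a/ω)/ln(1 + A/ω), making s a binomial draw from S. Inverting the joint information matrix for S and ω gives the area-based variance, approximately

V = U + (U/α − X + x)² × α/(s/α − x),

where U = S − s, x = a/(a + ω) and X = A/(A + ω).

Given the logseries, √V matches the real error, which at 1% sampling is around three to five times Fisher's 1943 value. For about 95% coverage, take S ± 1.96√V.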